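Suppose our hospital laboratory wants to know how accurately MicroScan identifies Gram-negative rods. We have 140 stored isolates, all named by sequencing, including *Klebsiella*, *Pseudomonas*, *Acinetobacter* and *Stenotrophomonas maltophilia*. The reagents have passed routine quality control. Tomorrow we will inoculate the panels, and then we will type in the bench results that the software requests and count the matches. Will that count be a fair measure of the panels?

That depends on the oxidase entry. Some products read *S. maltophilia* as positive when others read negative, and that entry alone can make MicroScan name another non-fermenter. Clear-cut controls cannot reveal this. So first test two manufacturers' products on the controls and ideally ten or more confirmed *S. maltophilia* from outside your collection. Prefer the product that reads them negative while detecting positive controls. Check suspect positives with it, then recalculate with the wells unchanged. Keep positives that both products confirm. The evidence is thin, so count your own disagreements.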